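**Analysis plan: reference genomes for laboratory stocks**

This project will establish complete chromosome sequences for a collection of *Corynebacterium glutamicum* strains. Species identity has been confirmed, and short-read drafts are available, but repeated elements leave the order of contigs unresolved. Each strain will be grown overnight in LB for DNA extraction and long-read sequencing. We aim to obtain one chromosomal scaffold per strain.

**Rationale.** We will lyse cells with Zymolyase plus detergents, because mechanical disruption risks 2–8 kb fragments and detergents by themselves lyse this species poorly. The bacterium has no yeast β-1,3-glucan, but the preparation also supplies protease, which may weaken the envelope. Purified glucanase will therefore not be substituted.

**Extraction.** Cells from 25 ml will be collected at 4,000 × g for 5 minutes. Each pellet will receive 30 units of Zymolyase 100T in 2 ml of buffer (2% SDS, 2% Triton X-100, 2% Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl, 1 mg/ml RNase A). Tubes will be held at 50°C for 30 minutes and at 37°C for 3 hours. Phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation will follow, without vortexing.

**Checks.** The recipe has little validation and its mechanism is unconfirmed, so each strain will have an enzyme-free control. We will quantify DNA fluorometrically and look for about 20 kb by pulsed-field electrophoresis, repeating preparations that smear below 10 kb.

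**Reporting.** Read lengths will be reported alongside assembly contiguity, since reads can be much shorter than the extracted DNA.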